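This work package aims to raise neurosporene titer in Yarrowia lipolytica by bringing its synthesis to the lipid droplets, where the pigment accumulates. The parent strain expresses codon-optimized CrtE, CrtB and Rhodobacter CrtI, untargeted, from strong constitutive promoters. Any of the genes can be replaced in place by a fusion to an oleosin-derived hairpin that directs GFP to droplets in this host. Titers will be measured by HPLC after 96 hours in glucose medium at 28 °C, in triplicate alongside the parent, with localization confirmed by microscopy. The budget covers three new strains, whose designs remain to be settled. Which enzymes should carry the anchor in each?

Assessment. The choice depends on where each enzyme finds its substrate. CrtE condenses soluble prenyl diphosphates made in the cytosol, so the droplet offers it no richer supply. Anchoring it could shorten the transfer of GGPP to CrtB, but GGPP is charged and should remain accessible from the cytosol. That possible gain is too uncertain to claim one of only three strains.

CrtB makes phytoene, the first intermediate that cannot readily cross water, so its position determines where the substrate for desaturation appears. Phytoene dissolved in storage lipid may be poorly available to untargeted CrtI. Both points favor anchoring CrtB and CrtI together. Droplet availability is unlikely to undermine this, since Yarrowia forms droplets on glucose and pigment already collects there.

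The most plausible way for that pairing to fail is loss of CrtI activity. This flavoenzyme must engage a lipid surface and pass electrons to an acceptor, possibly a membrane quinone. Tethering it to a monolayer could compromise either step, and successful GFP targeting tests neither. Quinones and oxygen both dissolve in lipid, so failure is only a risk. However, replacement in place leaves no free enzyme as a fallback. A series anchoring CrtI, then CrtB and CrtI, then all three would stake the entire budget on one untested fusion. Anchoring CrtB throughout would be a similar gamble, because that fusion could be impaired or strand phytoene away from the desaturase. The two enzymes therefore need to be varied independently.

The three strains will carry the anchor on CrtB alone, on CrtI alone, and on both CrtB and CrtI, with CrtE untargeted throughout. Together with the parent, these reveal each anchor's effect and any benefit of sharing a surface. Phytoene will be quantified near 286 nm in the same HPLC runs to distinguish stalled desaturation from reduced supply. Confidence in this allocation is fairly high, although the double fusion is only a modest favorite for the best titer.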